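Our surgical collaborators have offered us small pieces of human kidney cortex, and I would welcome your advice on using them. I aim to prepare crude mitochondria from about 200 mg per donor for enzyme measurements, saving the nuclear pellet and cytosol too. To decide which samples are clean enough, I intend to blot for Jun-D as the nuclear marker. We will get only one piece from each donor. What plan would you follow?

What catches my eye is that Jun-D would decide the fate of irreplaceable samples. In some cultured human cells, Jun-D and c-Jun occupy mitochondria as well as nuclei, so their bands do not establish contamination. Whether that extends to kidney tissue is unsettled, so count on neither a mitochondrial pool nor a strictly nuclear location.

Use histone H3 instead. It reports stray chromatin because nuclear DNA is packed in histones and mitochondrial DNA is not. Pair it with VDAC1 to identify the mitochondria.

For each donor, resolve equal protein from all three fractions, up to 21 µg per well, by 10% SDS-PAGE. Blot onto PVDF and begin with dilutions of 1:5,000 for H3 and 1:1,000 for VDAC1. Expect strong H3 confined to the nuclear lane and VDAC1 confined to the mitochondrial lane. Where the mitochondria clearly carry H3, try a respin first and retest.

Drop Jun-D from the acceptance criteria, and send every sample with the expected H3 and VDAC1 pattern on to the enzyme assays.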